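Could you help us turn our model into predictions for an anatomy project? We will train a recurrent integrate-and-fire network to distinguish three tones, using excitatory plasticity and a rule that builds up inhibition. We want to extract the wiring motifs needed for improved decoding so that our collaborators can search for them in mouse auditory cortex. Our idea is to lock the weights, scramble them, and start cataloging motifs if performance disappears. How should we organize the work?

Your trained weights will come from a process that changes two things together: which connections are strong, and how much inhibition there is overall. In simple three-stimulus simulations near ceiling, with inputs strongly favoring plasticity, the second change alone supplies nearly all the gain. Scrambling can nevertheless abolish decoding, so your criterion could send the anatomists after motifs the improvement never needed.

First, compute the inhibitory-to-excitatory strength ratio before and after training. Each strength is mean peak conductance with weights included, times decay time, times the absolute difference between resting and reversal potentials.

Next, generate new weights from your initial distribution, multiply the inhibitory ones by the final ratio over the initial ratio, and keep learning disabled. Play the same tones to this network and the initial and trained ones. Refit every readout and score held-out responses across several seeds.

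If the random network falls well short, also match each connection type's mean and the stimulus-driven rates, irregularity and synchrony. A surviving gap could involve arrangement, weight distribution or continuing plasticity. If it recovers most of the gain, drop the prediction that this portion needs particular motifs.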